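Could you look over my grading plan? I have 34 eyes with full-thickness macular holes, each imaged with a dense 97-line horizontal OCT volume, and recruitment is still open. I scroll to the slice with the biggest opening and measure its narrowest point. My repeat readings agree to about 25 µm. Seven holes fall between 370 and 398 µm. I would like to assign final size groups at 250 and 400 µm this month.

Macular holes are often oval, and their widest meridian lies near horizontal only about one time in four. The diameter you want is the narrowest gap within that meridian. Your dense volumes find the center well, but they can still miss the long axis, and rereading simply reproduces the miss.

For new recruits and anyone awaiting surgery, add about 24 radial sections, manually centered, and discard off-center acquisitions. View them at 1:1 µm, find the widest section, and measure its waist parallel to the pigment epithelium, ignoring any operculum. Assign the group from that number.

For the remaining eyes, report the horizontal value as an approximate lower bound and name the scan mode. Flag your seven holes as possibly large, and any just under 250 µm as possibly medium, unless they are demonstrably round.

Do not borrow the 45 to 50 µm allowance used for standard rasters. Your shortfall is probably smaller, though it is not well established. Estimate it as the mean radial-minus-horizontal difference in eyes with both scans, and see whether it changes with size.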